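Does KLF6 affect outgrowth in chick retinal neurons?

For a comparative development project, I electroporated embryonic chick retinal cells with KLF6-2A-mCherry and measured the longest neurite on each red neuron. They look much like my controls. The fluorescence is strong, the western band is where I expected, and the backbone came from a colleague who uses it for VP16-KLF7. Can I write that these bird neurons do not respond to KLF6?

**Best answer:** Neurite length reflects a protein's activity, whereas fluorescence and bands only show that it was made. KLF6 can lose most of its growth effect in the 2A-mCherry format, although its relative VP16-KLF7 works there.

Repeat with untagged KLF6, stop codon included, mixing four parts of that plasmid with one part of a separate EGFP plasmid. Substitute EBFP for KLF6 in controls, match total DNA, and verify elevated KLF6 in green cells by immunostaining. The evidence is limited and comes from rat neurons, so include your current construct alongside to check in chick.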